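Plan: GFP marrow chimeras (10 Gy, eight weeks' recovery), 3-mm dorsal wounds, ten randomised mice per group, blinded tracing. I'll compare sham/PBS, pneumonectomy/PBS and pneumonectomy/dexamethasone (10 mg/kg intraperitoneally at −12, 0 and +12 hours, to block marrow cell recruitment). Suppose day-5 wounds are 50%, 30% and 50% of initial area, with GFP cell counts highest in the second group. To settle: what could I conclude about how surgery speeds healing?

Consider what a cell at the wound edge experiences in your third group. Dexamethasone arrives twelve hours before injury, and two more large doses keep its glucocorticoid receptors engaged through the first day or so, with effects that outlast the drug. Just when a keratinocyte should start migrating, its activation is suppressed. Neighbouring fibroblasts make less collagen and growth factor, while resident macrophages release fewer cytokines. At 10 mg/kg, this could readily delay day-5 closure even if marrow recruitment were irrelevant. Surgery's benefit and an independent steroid penalty could simply cancel at 50%.

Meanwhile, a circulating neutrophil or monocyte is GFP-positive whether or not it helps repair. Surgery may mobilise it, and it will enter an inflamed wound, so higher counts could merely accompany faster closure.

You could conclude that pneumonectomy speeds closure in these chimeras, accompanied by more marrow-derived cells, but not that those cells cause it. Add sham/dexamethasone: if those wounds remain at, say, 70%, surgery still helps under steroid, whereas 50% would suggest that its benefit is steroid-sensitive. Even that would not single out recruitment. For that, identify the GFP cells and selectively deplete them or block their homing in both sham and pneumonectomy mice.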